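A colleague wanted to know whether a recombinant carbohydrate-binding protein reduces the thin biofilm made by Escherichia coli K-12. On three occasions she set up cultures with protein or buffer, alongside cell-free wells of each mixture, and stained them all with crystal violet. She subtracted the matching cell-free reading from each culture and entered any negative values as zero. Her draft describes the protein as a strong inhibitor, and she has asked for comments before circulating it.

Added protein can produce more crystal violet staining in cell-free medium than it does in a culture, so its background is not necessarily additive. It may coat bare plastic more readily when no bacteria compete with it or degrade it, although that explanation is untested. Her subtraction could therefore have created the inhibition, and the zeros conceal the warning sign.

She should return to the raw absorbances and plot all four groups. If cell-free protein wells clearly exceed treated cultures, she has been removing more background than those cultures had total signal. Even a lower reading would not prove the subtraction valid.

The main repair is to blank both cultures against cell-free buffer wells and test D, treated minus buffer culture, across the three runs. Alongside it she should report the interference I, cell-free protein minus cell-free buffer.

A clearly negative D would support her claim, since extra dye retention cannot explain it. A D near zero means no detectable change in staining. She should also confirm that buffer cultures clearly exceed the blank, or there was too little biofilm to reveal inhibition.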